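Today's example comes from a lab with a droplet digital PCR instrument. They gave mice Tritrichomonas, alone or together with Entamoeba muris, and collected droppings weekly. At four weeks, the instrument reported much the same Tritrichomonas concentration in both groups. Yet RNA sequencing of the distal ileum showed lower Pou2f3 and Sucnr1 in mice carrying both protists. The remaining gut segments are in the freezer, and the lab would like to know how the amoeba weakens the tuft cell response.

Notice that every one of those droplet counts came from droppings. Digital PCR counts precisely what you put in the tube, but feces may mostly reflect shedding and miss protists associated with mucus. The cecal population can shrink while fecal copies hold steady, and it is the cecal population that tracks ileal tuft transcripts. So before anyone proposes immune suppression or altered metabolism, we get the ceca out of that freezer.

Why not sample the ileum, right beside the tuft cells? Protist PCR on ileal contents is erratic and often fails even in colonized mice. Why not measure cecal succinate? It follows burden loosely and can stay high when the response has weakened.

Here is the procedure. Weigh about 150 mg of cecal contents per mouse, including uninfected and singly infected controls. Bead-beat, heat at 95°C for five minutes, bead-beat again and purify the DNA. Assay each protist's ribosomal DNA, diluting enough to leave negative droplets. Copies per microliter of reaction equal −ln(fraction of negative droplets) divided by droplet volume in microliters. Scale by your volumes, dilution and sample mass to get copies per gram. Don't convert to organisms, because genome content changes with life stage.

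Now plot each mouse's tuft transcripts against log cecal copies, and separately against fecal copies. Fit expression against cecal burden, group and sex. If co-infected mice sit lower along a shared line, burden is a plausible explanation. If they fall short at comparable burdens, look for something more.

Confirm cell numbers with DCLK1 staining along whole distal intestinal rolls, keeping the sexes separate. To test responsiveness, give fresh mice 100 mM succinate in drinking water for four weeks, with and without the amoeba, remembering that this dose could mask partial inhibition.

The evidence behind this is limited and correlational, so let your own two plots be the check, and write "associated with" in your conclusion.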